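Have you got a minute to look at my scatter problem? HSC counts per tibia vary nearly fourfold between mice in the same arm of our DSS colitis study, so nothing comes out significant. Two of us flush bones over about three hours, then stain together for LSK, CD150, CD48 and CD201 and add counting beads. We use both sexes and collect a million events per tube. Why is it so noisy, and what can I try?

My best bet is uneven cell recovery, compounded by the three-hour wait, with real differences in colitis severity on top. I'd work through these in order:

1. Flushing varies between people and bones, and beads can't correct for cells lost before they're added. Have one person crush or spin out both tibias and femurs, and count an aliquot from a known volume before any lysis or washing.

2. Early samples wait much longer than late ones. CD201 can be shed during handling, especially when warm. Keep bones intact in ice-cold PBS with 2% serum and 2 mM EDTA, extract them together, and alternate arms during collection.

3. Inflammation shifts your gates. HSCs downregulate CD201 after acute challenges, and if DSS does the same, requiring it will undercount them in sicker mice. Count LSK CD150⁺ CD48⁻ cells, report CD201 separately and see whether the scatter shrinks. Sca-1 can rise on progenitors, so also compare your result with a lineage-negative c-Kit⁺ CD150⁺ CD48⁻ count.

4. The mice really do differ. Males have larger bones and usually get worse colitis, and DSS intake varies by cage. Use several cages per arm, record weight loss and colon length, and analyze log counts with sex and cage in the model.

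5. A million events may contain only 30 to 100 HSCs, giving 10 to 18% counting error. That can't explain a fourfold spread alone, but collecting three to five million will help.

Your existing files are the quickest way to separate these. Plot total cells per tibia, HSC frequency and CD201 intensity against operator, harvest order, sex and weight loss. Steady frequencies with scattered totals point to recovery, dimmer CD201 in the earliest samples points to the wait, and tight controls with scatter only under DSS point to disease severity. Check bead events against time too, since beads settle, and vortex just before acquisition.

Before the next cohort, each take one tibia from the same three or four untreated mice and process them promptly. If pairs agree within about 20% and the study still scatters after these fixes, the remainder is probably biological, and you should size your groups from that variance.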